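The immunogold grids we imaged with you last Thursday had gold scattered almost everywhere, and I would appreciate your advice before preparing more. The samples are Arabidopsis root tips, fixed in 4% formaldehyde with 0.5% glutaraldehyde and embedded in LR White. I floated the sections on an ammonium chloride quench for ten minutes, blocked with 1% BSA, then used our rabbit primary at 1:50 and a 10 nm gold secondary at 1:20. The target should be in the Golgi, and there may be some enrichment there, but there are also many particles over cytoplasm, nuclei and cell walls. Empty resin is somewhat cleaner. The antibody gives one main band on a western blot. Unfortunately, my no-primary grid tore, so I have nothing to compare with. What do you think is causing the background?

The likeliest cause is too much primary antibody, with too little blocking to stop it sticking. Cleaner resin suggests binding to the tissue itself, and one band on a western does not guarantee clean sections. Try the primary at 1:200, 1:500 and 1:1000, overnight at 4 °C. Block for 30 minutes in TBS containing 1% BSA, 5% normal serum from the secondary's host species and 0.05% Tween 20. Use that as the diluent too, and wash five times for five minutes after each antibody.

Next I would suspect the gold conjugate, as 1:20 is fairly strong. Try 1:50 for an hour, and spin it briefly at low speed if you saw clumps. Leftover aldehydes are less likely because you quenched, although 50 mM glycine for 15 minutes is an easy precaution.

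The quickest way to decide is to repeat the no-primary control at your original conditions, alongside the dilution series. A clean grid points to the primary, while a dirty one implicates the conjugate or blocking. Prepare duplicates on coated nickel grids, and never let them dry during labelling, since that alone can leave gold everywhere.

If only the walls stay labelled, the rabbit serum may contain antibodies against plant polysaccharides, which a western can miss. These can also label the Golgi, so include pre-immune serum if you have it. For stubborn background, raise the NaCl in the washes to 0.5 M, then move to affinity-purified antibody.

Your existing blocks should be fine. Choose the dilution giving the best ratio of Golgi to nuclear gold per unit area, and confirm it on a knockout if one exists.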